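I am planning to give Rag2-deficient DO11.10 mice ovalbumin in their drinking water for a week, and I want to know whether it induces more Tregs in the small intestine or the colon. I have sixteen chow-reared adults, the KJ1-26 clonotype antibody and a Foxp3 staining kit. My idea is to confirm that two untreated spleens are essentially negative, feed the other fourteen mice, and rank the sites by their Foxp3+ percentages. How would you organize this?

Keep half of your mice on plain water, and compare each gut site in the fed animals with that same site in these controls.

This strain can carry intestinal Tregs without ever receiving ovalbumin. On chow, the Foxp3+ share of CD4+ T cells can be above the wild-type level in the small intestinal epithelium and in the lamina propria of both small and large intestine, while the thymus has none and the spleen very few. Two negative spleens would therefore tell you little, and your ranking could simply reflect where Tregs were commonest beforehand.

1. Check your colony, because labs get different results. From untreated mice on your usual chow, prepare spleen and both gut sites. A clearly higher Foxp3+ percentage in the gut reveals the background.
2. Assign littermates to ovalbumin or plain water, keeping everyone on the same chow.
3. After the week, isolate small intestinal and colonic lamina propria separately, handling both groups side by side. Do not substitute mesenteric nodes, which represent the intestine poorly.
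4. Gate live CD4+ KJ1-26+ cells and record the Foxp3+ percentage. Count cells too if you want to say "more Tregs", since a large percentage can be a small number.
5. For each site, subtract the control mean from the fed mean.

Should you need a lower background in a later cohort, start a purified casein diet before weaning. It reduces the background in the small intestinal lamina propria without removing it, but a benefit in the colon isn't established. If you also want to demonstrate new conversion, one workable route is to transfer sorted naive Foxp3-negative cells into congenically marked wild-type hosts and then feed ovalbumin.

For the present question, run eight fed mice against eight controls and rank the sites by their increases.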